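To measure how fast children forget, psychologists have them solve several sums and then recall the answers, using long sums to stretch the delay. But a long sum's own answer is harder to retain, possibly because subtotals interfere. In a fixed mix, easy answers wait longest, and forgetting can seem to run backwards. More generally, a comparison can flip when its groups differ in something else that moves the score.

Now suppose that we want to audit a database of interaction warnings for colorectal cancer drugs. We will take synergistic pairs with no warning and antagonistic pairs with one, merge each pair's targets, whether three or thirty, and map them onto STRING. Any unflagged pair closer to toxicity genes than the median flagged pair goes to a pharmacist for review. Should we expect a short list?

Look at what else varies: the reach of those target sets. Just as an easy sum helps recall whatever the delay, plentiful or central targets could shorten paths whatever the hazard. The analogy can't tell you which group benefits, and that explanation hasn't been tested. What we know is that synergistic, unflagged pairs tend to sit closer to toxicity genes, and to disease genes too. So our pharmacist may receive more than half of them, and we might wrongly declare the database full of omissions.

You cannot infer a missing warning from closeness. Instead, let a random walk spread from the targets, returning to them with probability one half at each step. Rank the other genes, cut at the elbow, and calculate enrichment for disease and toxicity sets separately. Nominate pairs with high general toxicity or liver injury enrichment, as leads only. Don't nominate on cardiotoxicity or neurotoxicity, because even this method can get those backwards.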